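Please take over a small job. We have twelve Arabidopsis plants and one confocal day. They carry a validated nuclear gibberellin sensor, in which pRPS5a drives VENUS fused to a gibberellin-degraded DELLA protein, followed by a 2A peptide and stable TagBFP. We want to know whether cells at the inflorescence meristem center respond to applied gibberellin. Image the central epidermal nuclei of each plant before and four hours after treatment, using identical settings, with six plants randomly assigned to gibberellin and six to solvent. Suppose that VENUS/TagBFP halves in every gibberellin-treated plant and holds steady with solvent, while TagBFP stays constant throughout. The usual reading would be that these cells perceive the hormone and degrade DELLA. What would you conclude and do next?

A falling ratio could come from its denominator, but your TagBFP is constant, so VENUS itself has dropped. Bleaching, handling or time of day could lower VENUS selectively, but the randomized solvent plants went through the same imaging and held steady. Growth or a focus shift should affect both colors. With all six treated plants responding and none of the six controls, chance is not a serious explanation either.

Reduced synthesis deserves a closer look, because stable TagBFP could conceal a recent fall in production while a shorter-lived VENUS fusion decayed. However, gibberellin would have to sharply suppress a ribosomal protein promoter, or translation of its message, within four hours in dividing cells. Nothing here suggests that, whereas hormone-induced degradation is the behavior for which this sensor was validated. I would not spend plants on it.

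Could the center merely be reporting perception elsewhere? From the known mechanism, gibberellin binds its receptor GID1, which then binds DELLA directly and marks it for destruction in the same cell. The sensor is a large nuclear fusion and is unlikely to drain into neighboring tissue. The hormone may reach the center through other cells, but that would not change where it is perceived.

That leaves the scope of the claim. The experiment does not show how much gibberellin these cells normally contain, or whether their growth and transcription change afterward. You asked whether they respond to applied hormone, however, and loss of the DELLA reporter in those very nuclei answers that directly.

I would accept the usual reading with high confidence: central epidermal cells of the inflorescence meristem perceive applied gibberellin and degrade the DELLA reporter within four hours. I would use the confocal day exactly as you describe, with no added treatments or lines. Given that result, my next step would be to plot each plant's after-to-before ratio, compare the six treated values with the six solvent values, and write it up.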